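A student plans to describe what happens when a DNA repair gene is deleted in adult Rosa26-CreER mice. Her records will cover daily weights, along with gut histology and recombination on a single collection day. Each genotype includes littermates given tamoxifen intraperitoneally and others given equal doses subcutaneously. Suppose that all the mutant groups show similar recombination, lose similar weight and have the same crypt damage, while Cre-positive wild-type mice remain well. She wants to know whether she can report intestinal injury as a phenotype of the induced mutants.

Question 1. When can illness after induction be wrongly blamed on genotype alone?

Answer. This happens when the illness needs both the mutation and the delivery procedure. Adult mice switched to homozygous Mdm2 I438K by Rosa26-CreER suffer gut damage and reach humane endpoints after intraperitoneal tamoxifen in oil. Equal subcutaneous doses recombine that allele efficiently without the injury, which is why it should be induced under the skin. Healthy controls cannot expose such a dependence, since they lack the mutation. Illness in a similar line therefore calls for comparing routes in mutants.

Question 2. Which detail settles the matter for this student?

Answer. Her subcutaneously dosed mutants are injured just as badly, at similar recombination. A route effect would appear as damage confined to the intraperitoneal group. Her healthy Cre-positive controls also show that tamoxifen and Cre activity are insufficient to cause the damage.

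Question 3. What should she report?

Answer. The ordinary interpretation is right, because the injury does not depend on intraperitoneal delivery. She should present it as a phenotype of the induced mutants.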